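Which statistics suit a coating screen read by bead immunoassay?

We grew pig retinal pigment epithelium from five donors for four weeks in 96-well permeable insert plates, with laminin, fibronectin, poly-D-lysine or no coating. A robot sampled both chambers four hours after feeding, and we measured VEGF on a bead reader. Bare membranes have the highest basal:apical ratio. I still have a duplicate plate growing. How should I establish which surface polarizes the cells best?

Best answer: VEGF in a chamber reflects what arrives and remains there, which can differ from what the cells release toward it. After only four hours, polarized cells on a coating can give flat or reversed ratios, making bare membranes look best. The coating may trap basal VEGF, or apical clearance may need longer. Both explanations are unproven, but a bead reader would avoid neither problem.

Use your duplicate plate to locate bestrophin-1 (BEST1), a basolateral membrane protein. Fix and punch out the membranes, cryoprotect them in sucrose, and cut 10 µm frozen cross-sections. Stain BEST1 and nuclei, then image at about 63×. For each side of the cells, divide summed fluorescence by signal area. Divide the basolateral result by the apical one. An index above one means correct polarity.

Rank surfaces by their mean index across your five donors, comparing only cultures in matched serum. Treat gaps within donor variation as ties, settled by resistance, morphology and culture success. Report the bead data as supporting evidence only.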